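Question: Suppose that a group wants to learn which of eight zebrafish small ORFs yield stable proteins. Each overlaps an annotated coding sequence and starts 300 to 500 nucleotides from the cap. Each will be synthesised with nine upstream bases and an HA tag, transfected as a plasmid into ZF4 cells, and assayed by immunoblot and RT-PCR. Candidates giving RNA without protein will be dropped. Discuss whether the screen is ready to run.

Model answer: The screen standardises its candidates by stripping away their individual surroundings. Wherever activity depends partly on those surroundings, such a test measures the ability to work in isolation, and failure has more than one explanation. Here every ORF loses hundreds of upstream bases. RT-PCR establishes that a message exists, but not that ribosomes start on it, so stable proteins could be dropped as false negatives.

An internal ORF supplied with its Kozak context alone can be scanned past, leaving no visible product. Its native leader can raise expression enough to overcome the upstream AUGs that come with it. Support is confined to one human gene and the cause is unknown, so in fish this is a possibility to exclude.

The rejection rule should change. Each negative should be rebuilt with all native sequence from its transcript's 5′ end, both intact and with upstream AUGs mutated, leaving the 3′ sequence unchanged. Protein and mRNA from the three versions should be compared after plasmid transfection, since a leader's benefit may lessen with mRNA delivery and turn into a penalty in cell-free translation. Any candidate that gains a band, and loses it when its own start codon is mutated, should be kept.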